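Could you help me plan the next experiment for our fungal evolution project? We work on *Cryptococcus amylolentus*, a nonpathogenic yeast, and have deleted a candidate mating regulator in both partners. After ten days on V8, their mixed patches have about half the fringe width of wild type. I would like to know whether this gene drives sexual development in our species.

A late fringe need not reflect how readily cells began filamenting. In *C. neoformans*, repressor loss can give filaments by about 8 hours but a thinner fringe eventually.

Spread dilute crosses at equal counts over V8-coated slides. Record onset, then count filaments per microcolony in the sparse interior. If the mutant leads on both, the gene probably represses filamentation. If it trails on both, it probably promotes it.

Results are mixed even between *C. neoformans* labs, so time your wild type first, start observing well before it filaments, and cross-check with overexpression.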